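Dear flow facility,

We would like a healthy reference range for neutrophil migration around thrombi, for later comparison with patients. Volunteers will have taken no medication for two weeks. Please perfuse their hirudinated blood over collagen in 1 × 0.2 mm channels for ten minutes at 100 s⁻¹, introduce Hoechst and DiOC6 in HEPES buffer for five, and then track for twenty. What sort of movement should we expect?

Dear colleague,

Aspirin use would normally be our first question, but two medication-free weeks dispose of it.

We notice instead that your staining step also replaces the medium. Where cells navigate by a short-lived signal, removing whatever replenishes it leaves them without bearings, even though the landmarks remain.

The dye solution will displace the blood and end thrombus growth, which is probably the source of that signal. Expect slow crawling with no upstream preference, although the evidence is too thin to say how slow. Such a reference range could make a patient with a real defect look normal.

Healthy cells show their upstream bias while whole blood continues to flow over growing thrombi. We therefore propose adding 2 µg/mL Hoechst and 1 µM DiOC6 to the blood beforehand, and perfusing at 40 µL/min for thirty unbroken minutes, tracking during the final twenty. Individual cells will still wander, but most donors' cells should lie closer to thrombi than matched random tracks do. Please supply 1.2 mL per channel plus dead volume, fresh enough to use within three hours.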